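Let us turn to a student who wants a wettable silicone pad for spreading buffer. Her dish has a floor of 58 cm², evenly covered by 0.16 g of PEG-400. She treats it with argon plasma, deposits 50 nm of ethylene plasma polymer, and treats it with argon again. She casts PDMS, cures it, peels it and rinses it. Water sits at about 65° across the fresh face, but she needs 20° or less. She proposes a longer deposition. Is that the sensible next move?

Yes, it is, and a short calculation tells us why. Adjusting the plasma would be the wrong first move if the liquid were more than about 50 μm deep. A skin on such a pool tends to stay incomplete or break during casting, probably because its wrinkles cannot reach the floor for support. You then peel off essentially bare silicone, at around 115°.

But look at her mass. Depth in micrometres is 10,000 times the mass in grams, divided by the product of density and floor area. With 0.16 g, 1.123 g/cm³ and 58 cm², we get about 25 μm, comfortably inside the working range of 20–30 μm. Her liquid is fine. Her coating is thin, and partial wetting is what you should expect from a thin coating. So she goes ahead.

First, she prepares another dish exactly as before, with the same mass of PEG evenly covering the floor. Second, she applies her usual argon treatment. Third, she deposits about 200 nm of ethylene plasma polymer. At a steady deposition rate this takes four times as long, and she can confirm the thickness on a piece of silicon wafer placed beside the dish. She leaves the power, pressure and gas flow alone so that only one thing changes.

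Fourth, she applies the closing argon treatment and checks that the skin is matte and unbroken. Fifth, she pours the PDMS, cures it on her usual schedule, peels it and rinses away the remaining liquid. Finally, she measures water contact angles at the centre and at several places near the edge.

She should expect much stronger wetting, and the droplets may even soak in. Reactors differ, so those measurements will decide whether the thickness is sufficient in hers. She should also plan to use the pad within about a week, because the surface loses some of its wettability over months.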